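A molecular biologist naturally assumes that a standard cloning strain will return the plasmid it was given. With a complete bacterial antiviral defence operon, however, the recovered copies may carry disabling mutations. Possibly the working system harms that host, so that bacteria with broken copies are the ones to form colonies.

A yeast geneticist likewise trusts large colonies. But when a CRISPR plasmid contains the GAL1 promoter twice, these tend to be poorly edited. Recombination between the repeats probably discards the cutting machinery and frees the cells to grow. In each case, growth appears to reward escape from the activity under study.

**Worked case**

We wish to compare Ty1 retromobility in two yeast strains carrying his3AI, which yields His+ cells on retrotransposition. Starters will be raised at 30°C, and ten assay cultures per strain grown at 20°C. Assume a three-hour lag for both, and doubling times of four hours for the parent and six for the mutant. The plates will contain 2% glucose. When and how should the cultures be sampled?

The altered cells must compete with unaltered ones before anyone counts them, and any price attached to the alteration compounds at every division. Ty1 activity probably exacts such a price, as the operon and nuclease may, leaving unmarked yeast to prosper like the broken clones. At a shared harvest time the parent will have divided more, and may read low enough to make an ordinary mutant look hypermobile. Changing hosts or picking small colonies cannot help, since we need a proportion from these particular strains.

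His+ frequency does not simply accumulate. It decreases with doublings during regrowth, even at 30°C, and apparent rates in early stationary phase can be about a sixth of mid-exponential values. Therefore inoculate at 5,000 cells/mL and harvest at 10⁷, provided that pilot curves show exponential growth there. The number of doublings is log2(10⁷/5,000), or about 11. Expect the parent at 3 + 11 × 4 = 47 hours and the mutant at 3 + 11 × 6 = 69 hours. Let measured density decide the moment, and plate at once on histidine-free and rich media.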